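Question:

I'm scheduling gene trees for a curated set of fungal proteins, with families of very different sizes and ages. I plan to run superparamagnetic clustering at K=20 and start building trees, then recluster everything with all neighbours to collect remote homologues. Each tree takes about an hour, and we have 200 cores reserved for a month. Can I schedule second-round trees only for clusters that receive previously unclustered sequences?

Best answer: Computing time would be most people's concern, but your reservation covers well over a hundred thousand trees.

Your schedule assumes that a more lenient rule only adds to an earlier result. Applied across the board, it also rewires what was already grouped, and those groups can get worse, probably as new links wear down the distinctions between them.

So a cluster with no remote recruits may still change membership. Its first tree would no longer match your final families, and rebuilding it could mean swapping a good family for a poorer one.

After a large increase in K, the old members can carry most of the additional errors, while the recruits mostly go to the right place. The evidence is narrow, so score the two separately wherever you have annotations. Then make the clustering additive: start at K=2, freeze the leaf assignments, and send one central member per leaf, plus everything unassigned, into K=6. Do the same for 20, 64 and all neighbours. Start your trees after the K=20 stage, keep all earliest assignments, and schedule further trees only for families that are new or gain members.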